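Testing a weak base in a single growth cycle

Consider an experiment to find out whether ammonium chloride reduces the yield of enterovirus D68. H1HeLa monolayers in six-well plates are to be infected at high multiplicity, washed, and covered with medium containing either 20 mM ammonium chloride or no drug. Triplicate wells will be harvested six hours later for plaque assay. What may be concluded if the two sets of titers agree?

Agreement applies only to that treatment schedule. In this system, 20 mM ammonium chloride present from the end of adsorption leaves final yield normal, yet the same dose first added at three hours, during exponential growth, sharply lowers titer and reduces viral RNA. Replication of one schedule cannot expose this difference. Parallel wells should therefore receive the drug either immediately after adsorption or at three hours, and keep it until a common six-hour harvest. Compare each set with drug-free wells given matching medium changes, and judge the drug on both comparisons.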